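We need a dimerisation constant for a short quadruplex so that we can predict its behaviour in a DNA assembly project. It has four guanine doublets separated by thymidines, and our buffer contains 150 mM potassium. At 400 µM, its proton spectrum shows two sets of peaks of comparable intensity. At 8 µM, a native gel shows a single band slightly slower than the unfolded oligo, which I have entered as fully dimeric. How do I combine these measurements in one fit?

Remove the "fully dimeric" entry first. A two-tetrad monomer can occupy that gel position purely because of its loop topology, and treating it as dimer would greatly inflate your constant.

At equilibrium, [D]/[M] = K[M], where [M] is free monomer. Dilution therefore favours monomer. If your NMR sample is a comparable mixture of monomer and dimer, the gel sample, fifty times weaker, should be mostly monomer.

Allow about two weeks in the cold, then assign both peak sets. The monomer should have several imino resonances above 12.0 ppm and lose all eight at once in D2O. A multimer should lie chiefly below 11.7 ppm and retain some signal the next morning. Confirm by lowering DNA and potassium tenfold in separate tubes, which should enrich the monomer set. Test the gel concentration through heating and cooling at 295 nm and 0.2°C per minute, where hysteresis would warn of remaining multimers.

Finally, calculate K = [D]/[M]² from integrals corrected for proton counts, using only the 150 mM samples. Check that K holds across DNA concentrations, since the multimer could exceed two strands.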